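Does a faint signal mean a weak supply? Bacteria strongly expressing the fluorescent reporter EcFbFP in minimal medium can grow dimmer while the promoter works steadily, partly because the protein is being destroyed. Any level reflects losses as well as gains.

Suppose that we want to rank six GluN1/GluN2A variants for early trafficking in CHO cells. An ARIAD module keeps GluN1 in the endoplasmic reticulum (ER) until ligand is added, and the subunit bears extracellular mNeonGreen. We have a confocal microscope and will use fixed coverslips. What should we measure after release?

The Golgi is the tempting choice, but it empties as it fills, and a compartment that clears quickly looks poorly supplied. Departure would do to the receptor signal what degradation does to the reporter, making healthy variants seem stuck. Unlike destroyed protein, however, departed receptors can be counted downstream.

In HEK293 cells, GluN1/GluN2A can reach the surface within an hour while its overlap with the Golgi marker GM130 stays flat, whereas GluN1/GluN3A accumulates. The reason is unsettled and reports vary, so test both readouts in CHO cells with wild type. If only the surface responds, give 1 µM ligand for 60 minutes, fix, and stain for mNeonGreen without permeabilizing. Divide each cell's staining by its native fluorescence, and normalize to released wild type.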